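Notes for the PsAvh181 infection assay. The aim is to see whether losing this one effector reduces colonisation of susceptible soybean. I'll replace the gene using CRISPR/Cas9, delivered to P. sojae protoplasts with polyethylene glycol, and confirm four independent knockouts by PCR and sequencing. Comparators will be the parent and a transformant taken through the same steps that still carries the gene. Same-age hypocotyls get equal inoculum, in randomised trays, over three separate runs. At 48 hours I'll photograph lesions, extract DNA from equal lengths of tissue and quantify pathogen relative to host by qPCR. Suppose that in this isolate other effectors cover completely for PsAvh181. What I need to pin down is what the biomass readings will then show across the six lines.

All six lines should give about the same pathogen-to-host DNA ratio at 48 hours. Normalised to the parent, the four knockouts and the control transformant should sit near 1, within ordinary assay scatter, and their lesions should be similar in size.

Complete cover by other effectors means that losing PsAvh181 costs nothing in colonisation. With equal inoculum, same-age hypocotyls and equal lengths of tissue, the qPCR should reflect that.

Could protoplasting and editing leave the lines slow-growing and mimic a virulence defect? An individual transformant can come out weak, but four independent knockouts are unlikely to share the same chance defect. Any general cost of the procedure should also appear in the transformant that retains the gene, so it would not look like a knockout-specific loss. Neither possibility gives me reason to expect the knockouts as a group to fall below that control.

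I'll plot each line separately for the three runs and expect overlapping values, with no consistent drop that follows loss of the gene.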